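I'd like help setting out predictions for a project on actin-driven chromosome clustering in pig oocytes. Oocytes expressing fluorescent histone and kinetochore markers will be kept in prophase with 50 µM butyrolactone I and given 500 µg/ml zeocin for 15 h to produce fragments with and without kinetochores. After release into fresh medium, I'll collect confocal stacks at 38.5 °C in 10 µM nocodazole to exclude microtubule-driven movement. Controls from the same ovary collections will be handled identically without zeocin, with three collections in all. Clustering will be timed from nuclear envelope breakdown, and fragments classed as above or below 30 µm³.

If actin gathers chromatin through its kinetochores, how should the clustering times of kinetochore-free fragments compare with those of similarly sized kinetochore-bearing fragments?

My first worry is that so much DNA breakage could halt maturation. But fully grown mammalian oocytes have a weak prophase damage checkpoint, and damage mainly arrests them later, through the spindle checkpoint, after the clustering I want to measure. Timing from envelope breakdown removes any delay in entry. Both fragment types also share the same cytoplasm, zeocin and nocodazole, so general toxicity should affect them alike. It would have to nearly abolish clustering to spoil the comparison, which I think unlikely and can check using the untreated controls and kinetochore-bearing fragments.

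What might not cancel is geometry. Kinetochore-free pieces could be smaller even within a size class, or start farther out. I doubt that would mimic a consistent failure of directed movement, but I'd compare actual volumes and starting distances within each oocyte.

So if actin gathers chromatin through kinetochores, I predict that kinetochore-free fragments will cluster later than similarly sized kinetochore-bearing ones in both size classes, with some never joining. I'd retain those as not clustered by the end of imaging. Some may still arrive by sticking to neighbours or being swept along, whereas equal times would favour a kinetochore-independent mechanism such as trapping in a contracting mesh.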